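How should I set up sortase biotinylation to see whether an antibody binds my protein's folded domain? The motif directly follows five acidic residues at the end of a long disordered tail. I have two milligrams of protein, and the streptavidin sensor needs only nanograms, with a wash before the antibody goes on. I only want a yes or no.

Masking the epitope is the common fear, but your biotin will sit a long tail away from the domain. A less familiar issue is that residues adjoining an enzyme's site can slow it despite good access. An acidic run can do this to sortase, for uncertain reasons, so anyone needing full conversion should insert a glycine spacer.

Your ligation may well be incomplete too. That matters only if product runs short or unreacted protein enters the measurement, and you need a tiny fraction while the rest washes away. Keep your construct and run an ordinary room-temperature ligation with excess glycine-led biotin peptide. Remove the enzyme and free peptide, load the sensor to your usual level, wash, and add the antibody.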